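Skimming the storage conditions, I would have written off those spiders: years in 95% ethanol, without a freezer. Yet such animals can give thousands of coding sequences from their RNA. Dehydration probably slows the damage, and overlapping scraps are enough to assemble.

Paraffin histology holds a similar surprise. Cells packed with fluorescent protein can still shine after fixation and embedding, probably because a surviving minority of molecules suffices. In both, I confused heavy damage with nothing left to detect.

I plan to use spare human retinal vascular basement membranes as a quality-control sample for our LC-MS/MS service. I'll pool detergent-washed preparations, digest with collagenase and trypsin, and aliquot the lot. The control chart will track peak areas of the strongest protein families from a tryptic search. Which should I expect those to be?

Again I have an abundant target and a treatment that ruins it, without necessarily ruining every detectable piece. Collagenase stands in for storage or embedding, and collagen IV's resistant NC1 domains are probably my usable scraps. If I list only laminins and other noncollagens, I'll omit one of my best signals.

Collagen IV should stay near the top in the whole digest, at roughly 13–21% of matrix peak area, beside laminins at 20–25%, though the evidence is thin. I'll chart both families, confirm that the pool dissolves fully, and track α1:α2, expecting about 2:1 and setting tolerances from my own replicates.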